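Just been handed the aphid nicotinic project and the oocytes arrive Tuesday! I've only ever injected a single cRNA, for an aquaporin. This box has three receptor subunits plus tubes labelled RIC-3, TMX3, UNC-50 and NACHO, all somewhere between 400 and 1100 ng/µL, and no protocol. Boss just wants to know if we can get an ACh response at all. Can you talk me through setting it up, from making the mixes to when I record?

For a first yes or no, I'd inject all three subunits with RIC-3, TMX3 and UNC-50, the established helper trio for insect nicotinic receptors. Make a second mix that adds NACHO, since extra helpers can help or hurt. Before Tuesday, confirm that the tubes contain capped cRNA rather than plasmid, check them on a gel, and make sure the subunits include an alpha and a beta, normally beta1.

Dilute a little of each RNA to 400 ng/µL with RNase-free water, working on ice. Combine 1 µL of each of the six, then add 2 µL water for the first mix, or 1 µL NACHO and 1 µL water for the second. Each RNA is now at 50 ng/µL, so 50 nL delivers 2.5 ng of each. Store 2 µL aliquots at -80 °C and spin before loading.

Inject as you did for the aquaporin, about 25 oocytes per mix, changing needles between mixes. Keep ten uninjected and, if you can borrow one, include a proven nicotinic receptor as a positive control. Incubate at 16 to 18 °C in ND96 with pyruvate and gentamicin, changing the medium and removing dead cells daily.

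Record on Friday, saving half for Sunday or Monday because expression can be slow. You'll need two-electrode voltage clamp, so book someone to help if that's new. Use 0.5 to 2 MΩ electrodes filled with 3 M KCl, hold at -80 mV, and perfuse ND96 containing 0.5 µM atropine to block native muscarinic responses. Apply fresh 100 µM ACh for five seconds, wash for three minutes, then try 1 mM. Test ten cells per mix. Even 20 nA counts if it repeats and is absent from uninjected cells.

If only the positive control responds, try another frog with twice the subunit RNA and a fifth of the RIC-3. The fallback is each aphid alpha with rat beta2, which often rescues function, although it gives you a hybrid receptor.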